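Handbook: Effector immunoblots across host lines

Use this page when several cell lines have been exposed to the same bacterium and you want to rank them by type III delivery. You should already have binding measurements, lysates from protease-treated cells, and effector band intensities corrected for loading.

Measure internalization before ranking anything. Lines that bind equally can engulf severalfold different numbers of a mainly extracellular organism, and effector from engulfed bacteria also survives protease.

1. Prepare slides with matching medium, dose, and duration, since these affect uptake. Include a time before rounding for clearer scoring.
2. Stain external bacteria with a surface antibody. Fix, permeabilize, and stain all bacteria in a second color, plus effector and actin. Bacteria lacking the first color are inside.
3. Score internal and external bacteria in about 150 cells per condition over independent infections. Total CFU cannot substitute, because it merges them.
4. Compare the between-line effector ratio with both count ratios. Suspect uptake if it follows the internal one. Dividing by external counts leaves that contribution intact.
5. Plot effector against uptake, recounting for each strain and treatment, because effectors influence entry.
6. Assay a host substrate, since a strong band with weak modification questions delivery.

Interpret bands as injection only when uptake is similar or negligible. Otherwise report both measurements. The supporting evidence is limited and correlative, so check each pair yourself.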